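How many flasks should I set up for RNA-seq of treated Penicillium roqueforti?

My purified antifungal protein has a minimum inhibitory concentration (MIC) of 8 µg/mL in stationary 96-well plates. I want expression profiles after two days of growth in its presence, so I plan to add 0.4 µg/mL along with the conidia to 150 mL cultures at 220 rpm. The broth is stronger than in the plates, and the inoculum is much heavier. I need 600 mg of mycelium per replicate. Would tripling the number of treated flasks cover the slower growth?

Settle the dose first, because tripling an empty harvest gives you nothing. You are proposing MIC/20, yet with strong shaking, such a protein present from inoculation can prevent growth near MIC/60. Even around MIC/130 you could lose some 95% of the biomass. Stronger broth and extra conidia are no guarantee of protection.

Run a pilot with exactly your intended flasks, volume, broth, inoculum, speed and harvest time. Use twofold steps from 0.5 µg/mL to about 0.008 µg/mL, plus an untreated flask, and extend either end until you bracket partial growth. The evidence for this shift is narrow and its cause is unknown, so only the pilot can tell you how your protein behaves.

Weigh the harvests and choose a dose that inhibits reproducibly but leaves usable material. Divide 600 mg by its yield per flask and round up. Then confirm that the main run matches the pilot's treated-to-control ratio.

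Treating established mycelium for one to three hours is an easier source of RNA, but it answers a different question, namely the acute response.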